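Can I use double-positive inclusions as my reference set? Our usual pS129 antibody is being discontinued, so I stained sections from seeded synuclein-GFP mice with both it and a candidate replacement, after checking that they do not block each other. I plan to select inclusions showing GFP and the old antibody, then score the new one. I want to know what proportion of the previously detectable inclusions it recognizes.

Requiring both GFP and pS129 is the usual selection rule, and its weakness appears when counting cell death, because it drops unstained inclusions that often sit in pyknotic cells. You are asking only about inclusions that the old antibody detects, so those dropped objects were never part of your target population.

Use your reference set as planned. For each mouse, divide the reference inclusions labeled by the replacement by all reference inclusions, with thresholds fixed on unseeded controls. Report that proportion and its spread across animals.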